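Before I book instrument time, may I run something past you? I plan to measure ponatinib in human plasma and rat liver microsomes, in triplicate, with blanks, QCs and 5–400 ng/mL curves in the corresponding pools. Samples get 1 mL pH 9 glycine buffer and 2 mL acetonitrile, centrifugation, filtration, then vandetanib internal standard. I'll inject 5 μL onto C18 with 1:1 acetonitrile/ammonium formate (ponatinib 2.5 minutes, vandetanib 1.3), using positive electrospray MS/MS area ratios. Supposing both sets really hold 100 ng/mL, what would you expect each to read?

Let's start with what sets the number. We measure the ponatinib-to-vandetanib area ratio and read it against a curve made in the same pool, so anything that changes samples and calibrators by the same proportion drops out.

Acetonitrile precipitation leaves phospholipids, salts and our glycine buffer in the extract, and these can suppress or enhance electrospray ionization. Vandetanib elutes earlier, nearer the salt front, so we can't assume it experiences the same effect as ponatinib. But suppose plasma suppressed ponatinib by 30% and left vandetanib alone. The plasma calibrators would lose that 30% too, the slope would fall, and our sample would still read 100 ng/mL. The same holds for microsomes on their own curve. To move the answer beyond ordinary assay error, suppression would have to differ by roughly 15% or more between samples and calibrators. That is unlikely with identical pools and only 5 μL of a diluted extract, and the QCs would reveal drift from material building up during the run.

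We should also look at adding the internal standard after filtration, since it can't correct for drug lost in the pellet or on the filter. Again, the calibrators take the same route, so consistent losses cancel. Variable recovery or volume transfer would add scatter, probably a few percent with careful pipetting, so we should add vandetanib to a fixed volume of filtrate.

We should therefore expect both the plasma and the microsomes to read about 100 ng/mL, probably within roughly 5–10% and inside the usual 85–115 ng/mL acceptance window. Their raw areas and calibration slopes may differ, but their calculated concentrations should agree. With each set read against its own curve, you can book the time as planned.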